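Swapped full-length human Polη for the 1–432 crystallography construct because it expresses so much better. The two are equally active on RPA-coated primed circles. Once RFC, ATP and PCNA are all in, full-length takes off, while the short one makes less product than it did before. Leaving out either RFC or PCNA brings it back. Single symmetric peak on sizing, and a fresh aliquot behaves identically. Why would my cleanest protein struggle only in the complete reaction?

Your short construct is probably healthy, but it has lost its PCNA-binding motifs, and without them Polη is inhibited by clamp loading. Residues 1–432 cover the catalytic core, stopping before the internal PIP1 at about 437–444 and PIP3 near 480, and also lack the UBZ and C-terminal PIP2.

The drop below baseline most likely comes from loaded PCNA, perhaps with lingering RFC, obstructing the primer end. Full-length Polη can grab the clamp through its internal PIPs and take over, whereas the core is shut out. Omitting either RFC or PCNA prevents loading and restores activity, just as you see.

To check, with full-length alongside:

- Omit ATP. Recovery supports a loading-dependent block, although dATP can also drive loading, so continued inhibition is inconclusive.
- Titrate RFC down in threefold steps to below the primer concentration, and separately raise the polymerase. Both may ease the block.
- Load PCNA, gel filter the circles to deplete RFC, then add polymerase. A return to baseline implicates RFC, while continued inhibition suggests the clamp itself is in the way. Stimulation of full-length confirms that the clamps survived.

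For PCNA-dependent work, go back to full-length or extend the construct to around residue 510 to include both internal PIPs, since one alone responds only weakly. Check that stimulation returns. You'll also need the UBZ to study ubiquitin recognition, but it can't give stimulation without a PIP. For catalysis alone, keep using 1–432 and leave out the clamp and loader.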